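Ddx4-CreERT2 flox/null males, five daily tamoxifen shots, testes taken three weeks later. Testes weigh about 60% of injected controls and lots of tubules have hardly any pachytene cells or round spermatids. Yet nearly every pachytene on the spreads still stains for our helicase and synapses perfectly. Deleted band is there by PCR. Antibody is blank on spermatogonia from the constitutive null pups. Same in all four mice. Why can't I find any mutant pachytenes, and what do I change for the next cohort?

Most likely you harvested too late, leaving escapers on your spreads. Spermatocytes can lose a protein within days without dividing. If they then die and deleted precursors arrest, only undeleted cells refill pachytene, which fits your depleted tubules. Persistent protein is less likely, and the deleted band proves little, particularly if your null allele gives the same product.

Next time, keep the five doses and harvest 0, 2 and 4 days after the last, adding 6 and 8 if mice allow. Include injected Cre-positive flox/+ controls. On sections, count pachytenes per staged tubule and score the helicase-negative fraction. Take the earliest day when most are negative and counts remain near control. Day 2 is a reasonable guess, but your gene may differ. Those cells will mainly test maintenance of synapsis, having probably synapsed before losing the protein.

Meanwhile, stain existing sections for the helicase with PLZF, STRA8 or SYCP3, and add TUNEL, to see where negative cells disappear. If early pachytenes keep their protein and deleted spermatogonia never reach meiosis, switch to a driver that acts at meiotic entry, such as Spo11-Cre.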